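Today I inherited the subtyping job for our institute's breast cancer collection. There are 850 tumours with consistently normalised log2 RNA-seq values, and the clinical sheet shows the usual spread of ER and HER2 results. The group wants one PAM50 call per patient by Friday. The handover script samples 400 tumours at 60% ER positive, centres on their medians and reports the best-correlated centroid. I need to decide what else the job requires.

Would another seed give me the same answers? Probably only about 95% of them, since plenty of tumours barely favour one centroid and even 400 samples leave enough wobble to flip them.

So I'll use the script's output just to sort all 850 into groups. Gene by gene, I'll take each group's mean, then the plain average of those means, ignoring Normal-like if it's tiny. That gets subtracted from the untouched log2 values before I call subtypes again. I expect roughly 99% agreement, which I'll check across ten complete reruns with fresh subsets.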